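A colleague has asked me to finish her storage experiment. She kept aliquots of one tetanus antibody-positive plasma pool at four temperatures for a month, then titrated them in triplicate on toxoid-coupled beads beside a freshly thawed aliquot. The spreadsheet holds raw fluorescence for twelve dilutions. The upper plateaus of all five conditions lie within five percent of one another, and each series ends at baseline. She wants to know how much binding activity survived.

My first thought is to compare EC50s. The thing that would stop me is a wide spread in curve heights, which bead assays of plasma can produce. Height then carries information about antibody level that a fitted midpoint ignores. Her raw plateaus agree within five percent, so that concern doesn't apply, and any loss should appear as a sideways shift. I'll fit logistic curves and divide each stored aliquot's reciprocal-dilution EC50 by the fresh aliquot's. She will get those ratios as relative activity, with confidence intervals.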